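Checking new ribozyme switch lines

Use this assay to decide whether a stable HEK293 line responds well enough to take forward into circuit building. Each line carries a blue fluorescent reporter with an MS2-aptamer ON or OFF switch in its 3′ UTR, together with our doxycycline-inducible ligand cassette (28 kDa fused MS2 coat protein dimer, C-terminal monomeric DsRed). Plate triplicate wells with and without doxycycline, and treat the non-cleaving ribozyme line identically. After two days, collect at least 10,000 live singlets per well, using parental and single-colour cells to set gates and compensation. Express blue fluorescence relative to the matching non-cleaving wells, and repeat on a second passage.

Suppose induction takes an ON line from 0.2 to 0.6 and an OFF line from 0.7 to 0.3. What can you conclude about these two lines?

If I am a reporter transcript, my fate starts being decided as soon as my 3′ UTR folds. If my ribozyme cuts, I lose my poly(A) tail and am degraded. Over the hours after doxycycline arrives, coat protein accumulates and becomes more likely to bind me first. In the ON line, binding holds off cleavage and I get translated. In the OFF line, it favours cleavage.

My ligand carries a DsRed about its own size, so I wonder whether it can still grip me. The coat protein binds through a beta-sheet face on a dimer that is already fused, and a monomeric tag at the terminus is unlikely to cover that face. Interference severe enough to matter would flatten both responses, yet both are substantial. Any modest loss of affinity is already included in the performance of the ligand these lines will carry forward.

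Could my cell simply be burdened by induction, or could red light be leaking into the blue measurement? My non-cleaving counterpart receives the same treatment, so normalising to it removes shared effects, and compensation handles the little spillover expected. Neither readily pushes two lines in opposite directions.

At harvest, the cytometer reads the protein that my predecessors and I have produced, which barely changes during trypsinisation and a short wait in a tube. Some protein from before induction may remain after two days, but that would slightly understate the eventual response.

I conclude that both lines respond as designed. The ON line rises threefold and the OFF line falls about 2.3-fold, each shifting by 40% of the non-cleaving level. With the second passage agreeing, I would take both forward, designing the circuits around the ON line's basal output of 0.2 and the OFF line's residual output of 0.3.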